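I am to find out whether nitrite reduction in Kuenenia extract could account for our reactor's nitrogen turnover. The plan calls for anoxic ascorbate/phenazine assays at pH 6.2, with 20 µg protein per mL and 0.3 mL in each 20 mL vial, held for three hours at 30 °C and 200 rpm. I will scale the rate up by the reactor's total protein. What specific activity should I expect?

My first thought is the crude-extract reference, about 0.7 nkat/mg, or a little more with all that mixing. But that means borrowing a number from one physical arrangement and assuming that a change can only improve it. Mixing speeds things up where transport is the slow step. Elsewhere, I get only whatever else it does to the sample.

Is transport slow here? NO probably inhibits, which would explain why a large headspace helps. Yet it forms slowly, in a layer about a millimeter deep, and should leave unassisted within minutes. And the limited experience with Kuenenia extract is that shaken reactions are consistently less active than still ones. Damage at the liquid surface and uptake of trace oxygen are both conceivable, but neither has been tested.

So I expect a lower figure than standing vials would give, by an amount I can't predict. Multiplied across the reactor, that could look like missing capacity and send me searching for another pathway.

I'll strike out the 200 rpm and keep the headspace. The vials will stand in the dark at 30 °C with 0.5 mM nitrite, beside extract-free blanks, and I'll sample through the three hours to confirm linearity. On that basis I can expect about 150 µM to be consumed. Shaking goes back in only if matched vials show that it helps.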